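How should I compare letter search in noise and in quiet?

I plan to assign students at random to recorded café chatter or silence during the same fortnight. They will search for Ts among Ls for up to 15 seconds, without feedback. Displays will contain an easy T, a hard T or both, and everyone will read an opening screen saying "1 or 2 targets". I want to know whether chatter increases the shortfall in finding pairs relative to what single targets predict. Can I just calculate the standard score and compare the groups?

Yes, calculate the standard score and compare the groups as planned.

Trouble arises in this task when one group is promised a target and another is told that there may be none. Students told "1 or 2" search longer while empty-handed and find more lone Ts than those told "0, 1, or 2", but complete about as many pairs. Their score is therefore larger, with wording the likely cause. Your groups read the same screen and are drawn at random from one intake, so neither wording nor recruitment period separates them.

Here is the whole procedure.

1. Use the same displays, practice and deadline in both conditions, mixing the three display types in random order. Set any exclusion rules before collecting data.
2. For each student, calculate E, the proportion of easy-only displays on which the T is found, and H, the corresponding proportion for hard-only displays. A target still unfound at the deadline counts as a miss.
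3. Calculate B, the proportion of two-target displays on which both Ts are found.
4. Compute the subsequent search miss score, E × H − B. For example, a student with E = 0.90, H = 0.70 and B = 0.50 would score 0.13, or thirteen percentage points.
5. Compare the mean scores between conditions, for instance with Welch's t test, and give the difference with its confidence interval.
6. Show E, H and B for each condition, as in any report of this measure. They tell readers whether a change comes from lone targets, pairs or both. A similar baseline with lower B would mean that chatter particularly hurts performance on pairs.
7. Quote the opening screen in your methods.

You don't need an extra instruction condition or a correction to answer your question. Keep "1 or 2", run the experiment, and treat a reliable group difference as an effect of the sound condition.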